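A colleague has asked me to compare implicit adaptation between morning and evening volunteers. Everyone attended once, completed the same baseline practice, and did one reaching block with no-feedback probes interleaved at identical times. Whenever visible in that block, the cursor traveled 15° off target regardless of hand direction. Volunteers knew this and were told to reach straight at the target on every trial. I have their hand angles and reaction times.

The usual first move is to average the probe angles and compare groups. Is there any reason not to?

Probes mislead when people aim away from the target during training and must suddenly stop. Some strategy can carry over, and the condition with more aiming then appears to have more implicit adaptation. That is especially troublesome in early relearning, when a remembered strategy returns quickly.

These volunteers, though, knew they couldn't steer the cursor and were aiming at the target throughout. A probe required no switch, and there was no compensating strategy to carry into it. Each also had only one exposure after equal baseline practice, so neither group received extra normal feedback that could suppress adaptation.

I'll go ahead with the probes as they are. I'll subtract each person's baseline direction, average within early and late windows chosen before looking, and compare morning with evening using two-sided tests. After routine reaction-time checks, I'll report the difference in recalibration with its confidence interval.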